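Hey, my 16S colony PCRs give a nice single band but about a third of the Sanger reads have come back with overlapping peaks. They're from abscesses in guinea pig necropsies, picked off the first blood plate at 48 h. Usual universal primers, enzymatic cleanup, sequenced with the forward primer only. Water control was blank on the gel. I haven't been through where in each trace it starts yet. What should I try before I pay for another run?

My best bet is mixed picks, since colonies on a primary abscess plate often hide a second organism, and both give the same size of 16S band. Look at the traces first, though, because that's free and tells you which fix you need.

If they're mixed from the start, with cleaner conserved stretches or a gradual loss of register, suspect two organisms. Restreak a single colony once or twice, give it 48 hours so slow growers show, and check a Gram stain before repeating the PCR.

If they start clean and turn double abruptly, the likely cause is an insertion or deletion between that organism's 16S copies, although a close relative in the pick can look similar. Restreaking won't fix copy differences. Sequence with the reverse primer or an internal one to cover the other side.

If they're uniformly messy from the first bases, suspect leftover reverse primer or weak signal. Use fresh cleanup enzyme or a column, and check the concentration against your provider's requirements.

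Meanwhile, trim and BLAST any clean stretches, as 300 to 500 bases will often give you the genus. Then resend just two or three, in both directions, before committing the rest. MALDI-TOF on the purified isolates is a cheap fallback, and plates showing possible Yersinia or Streptococcus zooepidemicus deserve careful handling, as both are zoonotic.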